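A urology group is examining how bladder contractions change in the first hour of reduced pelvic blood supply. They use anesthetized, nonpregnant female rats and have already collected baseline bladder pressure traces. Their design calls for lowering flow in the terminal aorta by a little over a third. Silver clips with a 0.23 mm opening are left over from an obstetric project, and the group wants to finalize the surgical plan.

A quick experiment with those clips would probably attribute the effects of near occlusion to a modest shortage of blood. In pregnant rats, that opening initially removes around 85% of aortic flow, despite its reputation for 40%.

To see why gap matters so much, treat the clip resistance C and downstream resistance R as lying in series. At fixed driving pressure P, flow changes from P/R to P/(R + C). The fraction lost is therefore C/(R + C). A 35–40% loss requires C to be about 0.6R, whereas an 85% loss corresponds to nearly 6R. Resistance rises steeply as the lumen flattens, and the vessel walls occupy part of the gap, so fractions of a millimeter separate these states.

Because neither resistance is known beforehand, measure the fraction directly as 1 − flow after / flow before. Start near 0.43 mm, a tentative value borrowed from pregnant animals. Record with a downstream transit-time probe for ten minutes before and five after clipping, keeping anesthesia constant. Widen slightly above 0.40, and narrow slightly below 0.35.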